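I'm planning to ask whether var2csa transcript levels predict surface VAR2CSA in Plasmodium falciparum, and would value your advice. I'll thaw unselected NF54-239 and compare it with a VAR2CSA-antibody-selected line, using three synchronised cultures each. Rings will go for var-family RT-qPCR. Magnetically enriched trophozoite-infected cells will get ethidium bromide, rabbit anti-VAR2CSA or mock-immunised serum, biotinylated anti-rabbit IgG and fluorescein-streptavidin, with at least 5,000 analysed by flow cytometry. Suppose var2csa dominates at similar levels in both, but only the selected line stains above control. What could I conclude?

From the parasite's side, thawing is followed by several cycles of recovery, during which it can switch var genes. Switching is usually slow, though, and you measure transcripts in the recovered cultures. If RNA and staining come from the same or adjacent cycles, wholesale switching between them is implausible.

As a ring it transcribes var2csa, and from roughly 16 to 20 hours after invasion it begins displaying the protein. By the time it holds enough haemozoin to stick to the magnet, display should be well established. The column, washes and antibody incubations may stress it, but they will not strip a membrane-anchored protein from an intact red cell. A stage mismatch would need to leave one line almost entirely too young, which magnetic enrichment largely prevents. The selected line also shows that the antigen survives your handling and that the detection works.

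The harder part of the protein's journey comes earlier. It must be translated, exported through Maurer's clefts and inserted into the red cell membrane. Cultured parasites have no spleen to avoid and can lose genes supporting this route, whereas antibody selection retains those that complete it. Knob loss alone generally reduces display, but other export defects can abolish it. This is a credible alternative to translational repression through the var2csa upstream open reading frame. It affects the explanation, however, and leaves your comparison intact, since either route gives transcript without surface protein.

You could conclude that abundant var2csa transcript is not sufficient for detectable surface VAR2CSA, so transcript level alone does not reliably predict display in these lines. The difference lies after transcript accumulation. Translational repression is a reasonable leading hypothesis, but surface staining cannot establish it. To go further, blot Triton-insoluble, SDS-soluble trophozoite extracts and stain permeabilised cells. Protein retained inside would indicate a trafficking defect, while its absence would favour repression or rapid degradation.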